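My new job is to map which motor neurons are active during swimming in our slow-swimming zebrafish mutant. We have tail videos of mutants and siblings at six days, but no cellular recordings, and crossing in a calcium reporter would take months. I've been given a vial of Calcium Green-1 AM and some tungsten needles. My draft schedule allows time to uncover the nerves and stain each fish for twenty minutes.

A rushed map could show motor neurons as missing when I had merely cut their axons or stained too briefly. Uptake seems to happen through axons in the muscle, so the nerves should stay buried. New plan: skin both flanks under anesthesia, spare every muscle, give the dye (50 µg/mL) sixty minutes in the dark, and rinse. I can expect roughly four-fifths of nearby motor neurons to fill, with few stray cells. Those proportions are provisional and borrowed from Rhod-2, which I can test against a GFP motor neuron line.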